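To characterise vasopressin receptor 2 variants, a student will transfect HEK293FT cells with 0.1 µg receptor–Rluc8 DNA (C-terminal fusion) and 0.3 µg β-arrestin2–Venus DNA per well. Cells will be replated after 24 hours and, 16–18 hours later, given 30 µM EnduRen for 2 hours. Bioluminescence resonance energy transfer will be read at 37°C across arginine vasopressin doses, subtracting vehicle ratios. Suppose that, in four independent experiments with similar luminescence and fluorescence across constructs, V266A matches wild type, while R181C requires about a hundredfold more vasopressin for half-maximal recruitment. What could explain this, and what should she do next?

If this result were to mislead her, the likeliest blind spot would be receptor location. Matching luminescence shows similar total receptor, but Rluc8 also glows when the receptor is stuck in the endoplasmic reticulum. Could poor surface delivery explain R181C? Arrestin recruitment is roughly one-to-one, with little receptor reserve, so fewer surface receptors would mainly lower the maximum BRET change. Retention could coexist with the defect, but it is very unlikely to produce a hundredfold potency shift.

Weaker hormone binding fits much better. Arg181 lies on the extracellular side, around the start of the second extracellular loop, where losing its charge or adding a cysteine could disturb the binding site. Val266 is on the cytoplasmic side, where a modest change to alanine could well be tolerated.

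I would read R181C as a real loss of potency, most likely from reduced vasopressin affinity, and V266A as normal for arrestin recruitment. Next she should measure vasopressin binding alongside surface expression, to distinguish affinity from impaired activation, and run cAMP dose responses to assess Gs signalling. I would expect R181C to bind more weakly and have a right-shifted cAMP curve, with V266A probably resembling wild type.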